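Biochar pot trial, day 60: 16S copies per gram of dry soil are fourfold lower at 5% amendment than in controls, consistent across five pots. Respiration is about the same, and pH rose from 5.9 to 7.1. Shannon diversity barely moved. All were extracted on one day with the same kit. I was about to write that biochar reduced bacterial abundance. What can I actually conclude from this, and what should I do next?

You can conclude only that you recovered fewer amplifiable 16S copies. Biochar can bind DNA, which is my first suspicion, although steady respiration and diversity don't exclude a real decline.

1. Test inhibition first by running tenfold dilutions and spiking eluates with control DNA. Dilute or clean up if needed.
2. Add a known quantity of foreign cells to both soils before extraction and measure recovery by specific qPCR. Include control soil with biochar added just beforehand. A similar fourfold loss points to an artefact.
3. If recovery is poor, re-extract with phosphate buffer or skim milk and retest. Failing that, wash cells off and lyse them separately from the solids to limit binding. This doesn't always help, so check spike recovery and native 16S yield from both fractions in both soils.
4. If the gap survives recovery correction, confirm it by microscopy or PLFA with its own recovery standard, then run limed controls at pH 7.1 to separate biochar from pH effects.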